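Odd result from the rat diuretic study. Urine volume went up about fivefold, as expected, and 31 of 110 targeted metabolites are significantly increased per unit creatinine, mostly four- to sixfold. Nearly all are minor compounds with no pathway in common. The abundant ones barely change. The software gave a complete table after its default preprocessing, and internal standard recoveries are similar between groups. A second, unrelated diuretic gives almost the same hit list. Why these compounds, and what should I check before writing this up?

My best bet is that these compounds fell below detection in the diluted urine, and the software filled the gaps with a constant before creatinine normalization. Fivefold more urine means roughly fivefold lower creatinine, so a fixed value divided by it rises fivefold relative to controls near that same floor. Abundant compounds remain measurable and normalize correctly. Any diuretic would do this, and internal standards would look fine.

Check in this order:

1. Export the data with imputation and gap filling turned off. Count nondetects by group for the 31 hits, and look for repeated identical values in the processed table before normalization. This may settle it in minutes.
2. If the values were measured, inspect the chromatograms and blanks, starting with the most dilute samples. Integrated noise, background contamination or a calibration intercept error creates the same floor. The fix is to correct integration or calibration and enforce a quantification limit based on blanks and low standards.
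3. Plot each hit's raw concentration against creatinine on log axes. A slope near one supports division, while a narrow range with a slope near zero means the reported concentration stays constant regardless of dilution. Look within each group too, since a real increase in treated rats can flatten the pooled slope.
4. Dilute several control urines fivefold with water and run them through the original pipeline. If the hit list reappears, you have reproduced the effect without a drug.
5. If the peaks are well above the limit and dilute proportionally on the bench, consider real flow-dependent excretion from reduced tubular reabsorption. This is less likely for so many unrelated compounds. Confirm it using amounts excreted per timed collection, and check that total creatinine output is stable. Report compounds whose concentration is independent of dilution separately, without dividing by creatinine.

For the reanalysis, treat nondetects as censored, with each limit divided by that sample's creatinine. Report compounds that are mostly undetected as not quantifiable, since you cannot call them unchanged either. Switching to osmolality, probabilistic quotient normalization or urine volume will not rescue imputed values, and getting the same hits that way does not confirm them.

To recover compounds that matter, rerun treated samples with less dilution or concentrate them about fivefold, checking recovery and ion suppression. Hold off on biological interpretation of the 31 until then.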